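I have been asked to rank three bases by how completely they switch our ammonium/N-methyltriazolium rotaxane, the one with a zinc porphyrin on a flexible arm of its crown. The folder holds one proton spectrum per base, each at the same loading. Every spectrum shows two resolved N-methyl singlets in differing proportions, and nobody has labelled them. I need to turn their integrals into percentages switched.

My ranking depends on which singlet is which. Copying porphyrin-free assignments would reverse it, because here the deprotonated form should lie about 0.6 ppm downfield. The dication probably curls up with its porphyrin shielding the empty triazolium, and moving the ring disrupts that contact.

I will therefore calculate percent switched as 100 × downfield integral / sum of both integrals. Since the folding picture is mostly computational, I will verify the labels directly: the downfield singlet should integrate three to one against the triazolium C–H that has moved about +1.5 ppm.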